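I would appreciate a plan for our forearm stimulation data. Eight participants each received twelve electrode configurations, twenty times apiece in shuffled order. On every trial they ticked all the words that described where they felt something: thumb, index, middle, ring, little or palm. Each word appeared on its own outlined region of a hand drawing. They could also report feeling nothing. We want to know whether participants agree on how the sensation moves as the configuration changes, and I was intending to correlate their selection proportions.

Your intended analysis suits these data. Checklist correlations run into trouble when people use different words for one experience, as can happen with tingling and buzzing. Shared changes then fall in different columns, and the remedy is to correlate distances between stimuli calculated within each person. Your words label marked regions of a hand, so thumb means the same place to everybody. Different ticks indicate different locations, which you want to count as disagreement.

1. Set aside trials on which nothing was felt, and report their frequency separately.

2. Build a twelve-by-six table for each participant, giving the proportion of remaining trials on which each configuration evoked each location. Treat a configuration that was never felt as missing.

3. For each pair of participants, keep the configurations both felt and subtract each column's mean within each table. This stops a region that is nearly always ticked from masquerading as agreement about movement.

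4. String each table into one list in the same order and calculate Pearson's r. Average over the 28 participant pairs.

5. Recalculate that average eight times, omitting one participant each time. The jackknife standard error is √[(7/8)Σ(mᵢ − m̄)²], where mᵢ is each recalculated average and m̄ is their mean. An approximate 95% interval extends 2.36 standard errors on either side of your estimate.

6. Estimate chance agreement by shuffling configuration labels independently within participants and repeating the calculation a few thousand times.

7. Assess noise by splitting each participant's trials randomly in half within configurations and correlating the two centered tables. Full-data reliability is approximately 2r/(1+r).

8. Plot the tables side by side to see whether agreement extends across the hand or rests on one region.

If reliability is high and agreement is low, conclude that changing the configuration moves the reported sensation differently in different people.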